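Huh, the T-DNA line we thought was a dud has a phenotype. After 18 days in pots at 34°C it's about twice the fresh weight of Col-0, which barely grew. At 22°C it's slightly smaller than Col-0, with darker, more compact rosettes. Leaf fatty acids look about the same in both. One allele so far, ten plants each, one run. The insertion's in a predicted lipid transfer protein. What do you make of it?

It's worth pursuing, but my first bet is that being compact helps it in the heat, rather than that it has a specific tolerance mechanism. Small, slow plants use less water and often cope better with stress. Twice the weight of a control that barely grew may also be a small absolute gain, and fresh weight partly reflects wilting.

Check the chamber's humidity too. Col-0 can grow at 34°C in humid air but tends to stall below roughly 80% relative humidity, probably from water loss, so your line may be tolerating dry air.

Repeat it twice with 15 to 20 plants per genotype, randomised within trays, using seed from parents grown together. Water pots to the same weight, and include a later Col-0 sowing matched for size at transfer. If the air was drier than 80%, add a humid set at 34°C and see whether the gap closes. Measure starting area, new leaves and final dry weight at both temperatures. An advantage that survives those controls is much more convincing.

The other big question is whether this gene is responsible, because T-DNA lines often carry extra insertions or rearrangements. Confirm homozygosity and transcript loss, order a second allele now, and backcross to test cosegregation in the F2. If there is no second allele, use complementation or CRISPR.

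Similar fatty acids argue against a large desaturation change, but say little about lipid classes or surface wax. Several lipid transfer proteins contribute to the cuticle, so try toluidine blue staining (0.05%, two minutes) and detached leaf water loss before paying for lipidomics. If the compact habit and heat advantage separate in the F2, you have two mutations.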